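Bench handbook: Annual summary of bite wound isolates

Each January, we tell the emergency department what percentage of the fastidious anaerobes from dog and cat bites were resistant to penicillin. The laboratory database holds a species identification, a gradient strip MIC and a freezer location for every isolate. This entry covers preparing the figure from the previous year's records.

1. Treat the database percentage as a probable underestimate, because strips can read penicillin MICs low in these organisms and miss perhaps half the resistance.
2. Retest all susceptible isolates, or a random sample, by agar dilution, because missed resistance hides among them. Confirm the resistant ones too.
3. Report p + (1 − p)q, where p is the confirmed strip-resistant fraction and q is the resistant fraction of retested susceptible isolates. The bias is too uncertain for a fixed multiplier.
4. Without retesting, warn that resistance may be substantially more frequent, since clinicians will otherwise trust the figure.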